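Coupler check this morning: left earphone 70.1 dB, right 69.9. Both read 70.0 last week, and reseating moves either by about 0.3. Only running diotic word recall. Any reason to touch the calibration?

No, leave the calibration alone. Each earphone has moved by only 0.1 dB, well within your 0.3 dB reseating variation, and a 0.2 dB difference between ears wouldn't matter for diotic word recall even if it were real.

Log today's readings and carry on. I'd only investigate if a shift of about 1 dB (or your lab's tolerance, if tighter) survived reseating, or if the readings moved steadily in one direction over several weeks.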